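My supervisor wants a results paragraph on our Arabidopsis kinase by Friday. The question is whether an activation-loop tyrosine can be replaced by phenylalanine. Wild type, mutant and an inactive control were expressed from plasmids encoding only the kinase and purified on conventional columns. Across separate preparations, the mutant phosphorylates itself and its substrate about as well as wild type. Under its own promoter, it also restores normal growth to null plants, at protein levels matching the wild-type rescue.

Could anything be making this mutant look healthier than it is? That worry arises when activity is measured on a fusion, where a partner such as MBP may stabilize a marginal protein and another tag could give a different answer. These plasmids encoded the kinase alone, so it had no partner during either folding or assay. The plants agree with the biochemistry, too. I can take the result at face value without further cloning.

For the figure, I will use the linear part of each time course and express rates per mole of enzyme. After taking the inactive control's rate off both, I will plot mutant over wild type, with one point per preparation and separate panels for the two reactions. The growth measurements and protein blot can sit beside them.

The paragraph will say that phenylalanine is tolerated at this position, both for kinase activity and for growth under our conditions. I will leave open whether the tyrosine is ever phosphorylated, since we did not measure that.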